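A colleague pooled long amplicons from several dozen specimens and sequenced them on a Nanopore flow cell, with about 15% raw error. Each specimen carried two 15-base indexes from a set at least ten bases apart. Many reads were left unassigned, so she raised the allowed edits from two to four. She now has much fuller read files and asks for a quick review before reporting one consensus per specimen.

Those consensuses could carry roughly tenfold more errors. At four edits, noisy reads can enter the wrong specimen's file despite well-separated tags, and consensus calling may not outvote them. She should return to two edits on both indexes and gain depth by sequencing more, treating 30 reads per specimen as the minimum and planning for 100 or more. Subsampling well-covered specimens against independent references will show where accuracy levels off. Evidence for the penalty's size is limited, so she should also compare both settings against those references.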